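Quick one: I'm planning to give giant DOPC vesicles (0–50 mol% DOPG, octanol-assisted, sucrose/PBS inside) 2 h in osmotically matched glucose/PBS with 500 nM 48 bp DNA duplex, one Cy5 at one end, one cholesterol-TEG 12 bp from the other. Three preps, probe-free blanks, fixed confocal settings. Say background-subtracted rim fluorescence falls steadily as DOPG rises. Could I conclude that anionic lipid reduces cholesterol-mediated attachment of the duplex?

Rim fluorescence reports attachment provided that the dye's brightness stays comparable and the cholesterol is what holds the DNA there. The first question is therefore whether Cy5 could act as a second anchor. Cyanine dyes can partition into bilayers, but a single dye is a much weaker anchor than cholesterol, and here it would have to retain a duplex carrying nearly a hundred negative charges. To explain the trend, dye-driven binding would need to supply a substantial share of the rim signal. At 500 nM that is unlikely, particularly in PBS without divalent cations to bridge DNA to lipid. A cholesterol-free duplex would confirm this, which probe-free blanks cannot do.

DOPG might instead change the brightness of Cy5. However, the dye sits about 36 bp, roughly 12 nm, from the anchor and should spend most of its time in buffer, so a large, steadily graded effect is improbable. Residual octanol could also alter cholesterol insertion, but it would have to track DOPG content consistently across three preparations to create the trend.

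Electrostatics provides a simpler explanation. Although PBS screens charge over about 0.8 nm, the short TEG linker holds nearby phosphates close enough to the headgroups to be repelled.

Yes, a steady decline would support the conclusion that DOPG reduces cholesterol-mediated attachment of this duplex under these conditions. The claim should concern the amount bound at two hours against nominal DOPG content, since this measurement alone does not separate affinity, capacity and binding rate.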